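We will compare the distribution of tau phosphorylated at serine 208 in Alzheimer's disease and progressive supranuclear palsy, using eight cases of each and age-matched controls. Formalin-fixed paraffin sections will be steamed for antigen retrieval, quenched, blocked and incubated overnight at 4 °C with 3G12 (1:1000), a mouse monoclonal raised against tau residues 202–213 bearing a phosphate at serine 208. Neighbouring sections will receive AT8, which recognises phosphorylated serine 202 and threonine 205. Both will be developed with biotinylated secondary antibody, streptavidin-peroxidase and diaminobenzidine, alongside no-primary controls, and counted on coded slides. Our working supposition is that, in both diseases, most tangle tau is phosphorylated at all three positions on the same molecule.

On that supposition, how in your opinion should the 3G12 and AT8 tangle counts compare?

I would expect broadly similar tangle counts with the two antibodies in both diseases, with few in controls beyond age-related medial temporal tangles.

On your supposition, the same tangles carry both targets, and AT8 binds well when serine 208 is also phosphorylated. Neighbouring sections sample nearly the same population of lesions, so the counts should track each other from case to case, although individual tangles will not always appear in both.

One consideration is that the 3G12 immunogen lacked phosphates at 202 and 205, so these could weaken its binding to triply phosphorylated tau. They would have to block it almost completely to remove many tangles from the count. Each tangle contains a very large number of tau molecules, and amplified peroxidase detection can reveal it even when only a fraction are bound. Reduced affinity is therefore more likely to give paler staining than substantially fewer tangles.

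Count morphologically defined tangles separately from diffuse pretangles and glial inclusions, since your supposition predicts agreement only for the tangles.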